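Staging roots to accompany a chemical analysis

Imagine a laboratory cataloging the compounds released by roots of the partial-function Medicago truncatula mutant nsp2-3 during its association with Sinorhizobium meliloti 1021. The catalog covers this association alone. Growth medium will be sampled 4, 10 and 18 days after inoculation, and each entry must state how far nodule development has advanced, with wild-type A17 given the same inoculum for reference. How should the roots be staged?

The number of bacterial strains needed follows from the claim being made. Two are required when the claim concerns which stage a weak mutation impairs. In nsp2-3, nodules start late with 1021, whereas Sinorhizobium medicae WSM419 produces no visible early lag but leaves other defects. Either strain alone would give a partial account of the mutation.

The catalog makes a narrower claim. It describes the mutant growing with 1021, and the delay is a real feature of the material being sampled. Roots carrying another bacterium would supply no information about those samples.

Ordinary staging is therefore correct. Inoculate five-day-old mutant and A17 seedlings with 1021 at an optical density (OD600) of 0.1. At each collection, examine roots microscopically and count nodules and their precursors, called primordia. In this pairing, the mutant has no visible primordia on day 4, primordia alone on day 10, and undeveloped nodules by day 18. A17 already bears young nodules on day 10. Proceed with the single strain, and enter genotype, strain, day and observed stage beside each sample.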